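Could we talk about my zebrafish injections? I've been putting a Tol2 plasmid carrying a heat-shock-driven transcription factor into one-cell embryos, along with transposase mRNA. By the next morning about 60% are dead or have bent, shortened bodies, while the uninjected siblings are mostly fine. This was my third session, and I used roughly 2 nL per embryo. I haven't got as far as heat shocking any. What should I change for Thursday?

You're most likely injecting too much, and plasmid DNA is the usual culprit. For Thursday, drop to 1 nL containing about 15 pg of plasmid and 25 pg of transposase mRNA (15 and 25 ng/µL). Calibrate each needle in mineral oil, where 1 nL is a drop about 125 µm across.

If dose isn't the whole story, I'd suspect these, in order:

1. The reagents may carry endotoxin, ethanol or salt. Use an endotoxin-free plasmid prep, and clean up the mRNA and check it on a gel.
2. The heat-shock promoter may be leaking, which matters with many copies of a potent transcription factor. Keep embryos at a steady 28°C and try 5 to 10 pg of DNA.
3. The needle may be causing damage. Use a finer tip and lower pressure, especially if yolk leaks out.

To separate these, split one clutch into groups of about 50: uninjected, buffer with phenol red, a known harmless Tol2 plasmid plus mRNA, and your construct plus mRNA at two doses. Deaths with buffer point to technique, deaths with both plasmids to dose or mRNA, and deaths with yours alone to its prep or leak. Remove unfertilized eggs at around four hours so they don't skew the counts.

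If even low doses of clean DNA cause defects, add a floxed stop cassette and activate it later with Cre.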